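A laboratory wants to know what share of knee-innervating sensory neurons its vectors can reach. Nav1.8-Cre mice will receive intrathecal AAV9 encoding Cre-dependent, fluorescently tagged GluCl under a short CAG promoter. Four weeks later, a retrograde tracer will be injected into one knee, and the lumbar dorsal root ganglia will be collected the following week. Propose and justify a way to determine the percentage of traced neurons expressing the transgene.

Model answer: This percentage is a ratio whose two parts are detected by different labels. If the numerator's label is hard to distinguish from background while the denominator's is clear, missed cases stay in the total but leave the positive count. The ratio then falls for purely technical reasons.

The tracer supplies the denominator, and the tagged channel the numerator. Following intrathecal delivery, GluCl expression per neuron can be too low for reliable classification even by immunostaining. The likely explanation is that a membrane fusion accumulates less than soluble GFP, although the evidence is qualitative. A protein-based count would probably be too low, falsely suggesting that knee afferents largely escape the vectors.

Expression should therefore be scored by amplified in situ hybridisation for the tag's mRNA, which is independent of protein abundance. After confirming that the probe matches the tags and that the tracer survives processing, hybridise fixed, RNase-free cryosections for two hours at 40°C and amplify. Image at fixed settings, and call a traced neuron positive when it exceeds the mean plus two standard deviations of background in matching negative-probe sections. Divide positives by all traced neurons scored. Measure leak by applying the same procedure to Cre-negative mice injected with the same viruses.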